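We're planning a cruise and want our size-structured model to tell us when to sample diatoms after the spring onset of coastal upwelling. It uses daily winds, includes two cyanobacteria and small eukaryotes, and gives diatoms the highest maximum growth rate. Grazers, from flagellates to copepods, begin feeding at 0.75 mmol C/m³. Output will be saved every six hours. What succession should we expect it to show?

Your growth rates distinguish among the competitors, but the point at which they start being eaten doesn't. Biomass reflects losses as well as growth, and an identical exemption from losses probably does most for the organisms that already compete best for nutrients.

In your setup, flagellates must wait for as much food as copepods do, so cyanobacteria can build up untouched. You may well see chlorophyll rise convincingly with no handover to diatoms, and end up booking the ship around a peak of the wrong organisms.

Fast growth and upwelling don't guarantee modeled diatoms. Under a single refuge they can be the least abundant group, with tiny cells prevailing right up to the shore. The evidence is narrow, but the one formulation known to give them the coast lets small grazers start feeding sooner than large ones.

Replace 0.75 with 0.012·V^0.27 mmol C/m³, taking V as grazer volume in µm³. Run that, a version with 0.025 and your original, changing nothing else. Compare each with local records of seasonal group biomass before fixing the cruise dates.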